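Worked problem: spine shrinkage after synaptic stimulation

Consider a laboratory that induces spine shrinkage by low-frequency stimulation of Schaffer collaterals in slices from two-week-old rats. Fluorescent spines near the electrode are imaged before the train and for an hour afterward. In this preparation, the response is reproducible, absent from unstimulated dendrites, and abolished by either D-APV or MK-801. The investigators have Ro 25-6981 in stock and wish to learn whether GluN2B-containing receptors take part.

The choice of inhibitor depends on how the receptor signals. Where agonist binding causes shrinkage without ion flow, pore blockers spare the response, and Ro 25-6981 can spare it too, even though GluN2B is required. That circumstance calls for a glutamate-site competitor. Here MK-801 abolishes shrinkage, so ion flow is probably necessary and the conventional inhibitor is appropriate.

1. Assign slices from each rat to vehicle or 1 µM Ro 25-6981. Preincubate for at least 30 minutes, since inhibition develops slowly, and maintain treatment during imaging.
2. Select about 15 spines on several dendritic segments near the electrode. Acquire stacks every 4 minutes over a 30-minute baseline.
3. Deliver the established train with the same settings in both groups, and image for another hour.
4. Integrate each spine's fluorescence, subtract background, and correct for overall brightness changes. Divide this value, F, by its baseline mean, F₀, to estimate relative volume.
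5. Discard experiments whose fitted baseline drifts by more than 7%, because drift can imitate or hide a small volume change.
6. Average F/F₀ at 50–60 minutes for each animal and treatment, then compare treatments. Begin with eight or nine animals per group and adjust for pilot variance.
7. Verify the drug in separate slices by recording NMDA receptor field potentials in 0.3 mM magnesium, 1 µM glycine, 20 µM NBQX and 100 µM picrotoxin. Active drug should reduce them.

Diminished shrinkage supports a role for GluN2B-containing receptors, although it does not identify their full subunit composition. Unchanged shrinkage with an active drug means that the response tolerates the loss of the drug-sensitive current. As with any partial inhibitor, the remaining current may be sufficient, so a claim that the subunit is entirely unnecessary would need genetic support.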